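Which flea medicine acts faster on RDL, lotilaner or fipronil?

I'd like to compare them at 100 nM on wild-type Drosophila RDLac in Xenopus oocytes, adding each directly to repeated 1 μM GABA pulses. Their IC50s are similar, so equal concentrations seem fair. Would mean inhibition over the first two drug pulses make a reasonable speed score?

Score the two pulses separately. Fipronil inhibits from the first, whereas lotilaner raises that peak about 30% on average and lowers the second about 30% below control. Your mean would suggest lotilaner does almost nothing. Those similar IC50s apply after preincubation.

Give drug-naive cells five baseline pulses, then co-apply without preincubating. Divide each peak by the fifth baseline peak and average by pulse over about ten cells, because the rise varies considerably. Include lotilaner's inactive enantiomer as a control. Compare when inhibition first appears, and report lotilaner's initial increase alongside its IC50.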